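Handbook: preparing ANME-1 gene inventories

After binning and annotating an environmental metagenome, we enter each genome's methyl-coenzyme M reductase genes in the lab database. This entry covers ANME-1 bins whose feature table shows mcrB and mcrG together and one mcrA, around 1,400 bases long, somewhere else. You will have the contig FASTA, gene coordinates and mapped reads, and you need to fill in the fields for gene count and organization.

Gene callers can skip a gene that runs off a contig. In ANME-1, this can hide the operon's 1.7 kb mcrA while a separate, shorter copy remains listed.

1. Locate the listed gene and identify its neighbors. An interior position rules out clipping, and flanking XerC/XerD-type integrases are characteristic of the extra copy.

2. Run BLASTX on all raw DNA beyond mcrG against complete ANME-1 McrA, using BLASTN against the gene for tiny remnants. This step matters most because predicted proteins omit uncalled sequence.

3. Place both sequences on a full-length reference. One split gene gives complementary pieces, allowing for assembler overlap, while two loci repeat positions with different neighbors.

4. Review junction reads, the graph, depth and contig taxonomy, because misassembly or misbinning could mislead you.

5. With both integrases and a remnant, enter "probable mcrBGA interrupted by assembly, plus separate truncated mcrA." If there is too little DNA to search, enter "unresolved," regardless of completeness.

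6. Seek PCR or long-read confirmation, since this arrangement is known only from a few metagenomic genomes.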